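An immunologist would naturally expect an antibody to decide where its cargo goes. However, a short coupled peptide can itself bind mouse dendritic cells, through an unidentified partner, so the conjugate stains even cells without the antibody's receptor.

Similarly, adding the clock protein CRY1 lengthens daily rhythms in brain slices less when its partner PER2 is fused to luciferase. The fusion possibly changes their interaction, although mouse line differences could contribute. Both cases warn that a supposed passenger may take part.

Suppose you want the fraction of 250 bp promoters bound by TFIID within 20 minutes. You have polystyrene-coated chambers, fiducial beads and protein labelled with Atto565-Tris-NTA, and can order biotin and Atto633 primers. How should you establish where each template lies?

| Part | Antibody | Clock | Promoter |
|---|---|---|---|
| Passenger | Peptide | Luciferase | Atto633 |
| Contact at issue | Cell surface | CRY1 | Protein's label |
| Error | Extra staining | Smaller response | Inflated binding |

The antibody is the closer match. Atto633 reportedly attracts Atto565-Tris-NTA, to an unmeasured extent, creating false events precisely where real ones belong. Unlike the other passengers, though, this one is dispensable once positions are saved.

Map with the dye and then cut it off, since bleaching leaves a possibly sticky product. Place a unique NdeI site about six bases from the dye primer's 5′ end, and biotinylate the other primer. Image templates and beads briefly, digest with the lasers off, and wash. Reimage, correct drift and reject spots that persist. Then inject TFIID and score it at the stored coordinates.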